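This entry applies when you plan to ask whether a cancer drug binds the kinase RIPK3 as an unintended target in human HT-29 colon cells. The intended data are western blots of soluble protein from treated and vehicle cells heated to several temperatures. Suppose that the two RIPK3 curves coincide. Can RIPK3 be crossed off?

1. Test 20 µM GSK′872 first. This RIPK3 binder produces no detectable shift in unstimulated U937 cells or mouse dermal fibroblasts, and HT-29 blots might conceal binding too.

2. Include vehicle and the RIPK1 inhibitor GSK′481, and blot both kinases across their melting ranges in triplicate. No shifts means the assay needs fixing. A RIPK1 shift alone makes RIPK3 negatives uninformative.

3. Take every negative to purified RIPK3 kinase domain, where GSK′872 responds. Deprioritize RIPK3 only if your drug changes neither dye-monitored melting nor kinase activity while GSK′872 changes both.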